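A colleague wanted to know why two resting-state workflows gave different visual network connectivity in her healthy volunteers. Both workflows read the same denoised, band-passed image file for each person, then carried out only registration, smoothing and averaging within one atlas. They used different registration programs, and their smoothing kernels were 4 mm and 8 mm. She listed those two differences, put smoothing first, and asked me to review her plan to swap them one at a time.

Her plan is sound. A list of documented differences can mislead when each pipeline does its own temporal filtering and the analyst has only a label to show that it happened. In ABIDE, for example, the NIAK files marked as filtered equal the unfiltered files, although the other three pipelines are band-passed. With such data, one compares variants, inspects spectra and matches the filtering before ranking anything else.

Here, however, both workflows start from the same file and perform only spatial operations afterwards. Whatever the filter did, it did for both. There is no filtering mismatch to measure, and she can proceed as follows.

1. Compute regional correlations for each volunteer under each workflow, and transform them with z = arctanh(r). Average over visual network edges, then subtract one workflow's value from the other's within each person. This is the baseline gap.

2. Rerun the 4 mm workflow with the 8 mm kernel, leaving registration alone. Recompute the gap. Its change estimates the contribution of smoothing under that registration.

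3. Restore the 4 mm kernel, swap the registration program, and measure the change again. Overlay the atlas on the registered images to confirm that the regions fall where they should.

4. Compare the sum of those two changes with the baseline gap. If they disagree appreciably, the effect of smoothing depends on registration, and she should report that dependence.

5. For every run, subtract mean between-network correlation from mean within-network correlation, keeping the atlas fixed. This shows whether networks became more distinct or correlations simply rose everywhere. A value near zero calls for a check of region order and alignment.

She should report each paired change with its confidence interval. Smoothing is a reasonable first candidate, and the reruns will show whether it deserves that place.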